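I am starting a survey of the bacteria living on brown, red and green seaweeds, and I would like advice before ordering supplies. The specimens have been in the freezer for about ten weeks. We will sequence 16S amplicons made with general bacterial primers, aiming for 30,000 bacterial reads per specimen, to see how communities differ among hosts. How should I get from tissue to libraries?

Your most important choice is to separate intact bacteria from the alga before lysing anything. General primers also amplify chloroplasts, and both grinding and swabbing break host cells open. A wash can limit this even after freezing.

Thaw each specimen, discard the holdfast and growth zones, and cut 1.5–5 g into even pieces. Submerge them in sterile phosphate-buffered saline with 1% BFR Peroxyvir, whose detergents, enzymes and active oxygen loosen biofilm that saline alone leaves attached. Test any alternative product first, since bacteria that burst leave their DNA in the discarded liquid. Shake at 180 rpm for two hours at 25 °C. Spin out algal fragments at 300 × g for 15 minutes, transfer the liquid, and collect its bacteria at 10,000 × g for 10 minutes at 4 °C.

Extract that pellet without beads, as bead-beating kits tend to bring more chloroplast DNA and less consistent profiles. Start with GeneJET Genomic, but try QIAamp Fast DNA Stool for kelps, where clean DNA counts for more than plentiful DNA. Do not expect either extract to suit long-read sequencing.

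Before committing the collection, run three pieces per species through each candidate procedure. Check detachment with SYTO9 staining before and after the wash, if host fluorescence allows. Amplify each extract neat, at 1:10 and at 1:100, and clean it further if only dilutions work. Sequence reagent blanks, because contaminants loom large in scant DNA. Choose by bacterial read count, the proportion of taxa found in all three replicates, and the chloroplast fraction, f. Then order 30,000/(1 − f) reads. If a red species has f = 0.4, that means 50,000.

Support for this approach covers few species, its benefit for greens is unclear, and nobody can call its profiles the most accurate without a known reference. Recovery methods shift abundances, so keep yours constant across hosts you compare directly.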